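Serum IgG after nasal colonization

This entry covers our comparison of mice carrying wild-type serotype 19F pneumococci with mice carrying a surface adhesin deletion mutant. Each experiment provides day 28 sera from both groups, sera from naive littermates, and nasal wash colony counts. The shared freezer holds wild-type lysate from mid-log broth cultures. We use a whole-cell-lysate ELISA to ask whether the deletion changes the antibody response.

1. Test every serum against biofilm lysate as well as broth lysate. Colonizing pneumococci live in aggregates and biofilms, whose proteins differ from those of broth cells. Broth lysate can therefore understate the response and make different groups look alike.

2. Confirm that the coating strain forms good biofilms, since poor formers add little signal. Stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. Include a strong former if necessary. Use wild-type lysates for both groups so that the antigen stays constant.

3. Dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. Leave it undisturbed for 24 hours at 37°C in 5% CO₂.

4. Discard the medium and wash gently twice with PBS to remove loose cells. Collect the adherent layer in 1 mL PBS and pellet it. Harvest a parallel broth culture at an optical density of 0.3–0.5.

5. Lyse both identically at 37°C until clear, using Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS.

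6. Match protein by BCA and a stained gel so that loading cannot explain a gap. Coat at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.

7. Titrate sera around 1:1,000 to avoid saturation. Naive sera should stay low on both coatings. Assess capsule's contribution with an unencapsulated derivative.

8. Report both signals and each mouse's background-corrected biofilm-to-broth ratio, which becomes unstable when the broth signal nears background. Compare colony counts, because unequal exposure can also separate groups.

Never record "no effect" from broth lysate alone. The evidence is limited and provides no correction factor, so retest stored sera. A mutant that forms poor biofilms may still induce a normal response.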